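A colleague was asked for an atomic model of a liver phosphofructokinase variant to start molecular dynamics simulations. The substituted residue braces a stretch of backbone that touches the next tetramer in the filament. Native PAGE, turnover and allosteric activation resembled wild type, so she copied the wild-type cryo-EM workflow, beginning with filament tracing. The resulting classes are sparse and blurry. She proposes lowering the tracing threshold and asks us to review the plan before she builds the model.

Reprocess the images as single particles, starting with free tetramers. A variant altered at a filament contact can pass all three of these assays and still be almost wholly unassembled in ice. Tetramers can catalyze and respond to activators without stacking, and oligomer bands do not demonstrate long filaments under grid conditions. A looser threshold could simply add noise, leaving the simulations to start from a poorly supported assembly.

1. Locate the substitution on the filament structure. Residues that support backbone contacts or reorient during assembly belong to the interface, even outside its main loop. This one qualifies.

2. Melt the variant alongside wild type and, if available, a nonpolymerizing control. Calculate ΔTm = Tm(variant) − Tm(wild type). A clearly negative value strengthens the warning, but there is no cutoff, because a destabilized domain also melts early. Comparing half-activation temperatures after preheating helps only for enzymes whose autoinhibition is relieved by heat.

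3. Change the picking, which matters most. Use blobs matching the tetramer and a box about 1.5–2 times its longest axis. A length of 140 Å, for example, would call for 210–280 Å. Add a larger pick for tetramer pairs and impose no helical symmetry.

4. Examine raw micrographs and reference-free classes, restoring tracing only if filaments appear. If none do, compare wild type frozen at the same concentration in the same buffer. Mass photometry or a concentration series can help separate weak association from grid damage.

5. Screen separately each ligand condition to be simulated, checking solubility first. A ligand may encourage short filaments or precipitate the protein.

The imaging evidence behind this advice is thin and comes from a different enzyme, and some interface variants still polymerize. Build the model from whichever species these checks support, and tell the simulation team that it does not establish the assembly state in cells.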